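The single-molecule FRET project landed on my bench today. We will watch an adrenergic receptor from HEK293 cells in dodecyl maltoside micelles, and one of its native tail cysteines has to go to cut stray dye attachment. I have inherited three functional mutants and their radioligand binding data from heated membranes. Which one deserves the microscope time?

The microscope will see receptor in micelles, so I need stability measured there. Membranes can hide the cost of losing palmitate and can penalize a mutant that behaves almost normally once purified. Evidence for such reversals is narrow, but shortlisting now could discard my best construct. All three therefore get purified beside wild type in identical imaging buffer. I will warm them, chill timed aliquots, and compare the fraction of activity surviving. To learn which cysteine to preserve, I will search tandem mass spectra for an extra 238.23 Da, skipping reduction and alkylation.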